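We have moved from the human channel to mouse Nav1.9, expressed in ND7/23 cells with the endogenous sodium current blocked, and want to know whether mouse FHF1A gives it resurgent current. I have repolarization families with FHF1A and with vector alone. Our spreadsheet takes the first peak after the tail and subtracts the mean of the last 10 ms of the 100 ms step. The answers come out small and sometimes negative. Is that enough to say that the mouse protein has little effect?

No, because the subtraction could be erasing the effect. Human Nav1.9 develops a sustained current over tens of milliseconds, with or without FHFs, probably because channels reopen where activation and availability overlap. Its resurgent current peaks much sooner, at about 2 ms. If the mouse channel behaves similarly, your baseline contains current that arrived after the peak, which can push the answer below zero.

Delete that subtraction, but don't switch to the maximum of the whole step, which could count the sustained current as resurgent. Instead, superimpose normalized FHF1A and vector traces and look for an extra early hump. Set fixed cursors after the vector tails have mostly gone and before the slow climb. Your measure is 100 times the largest leak-subtracted inward current between them, divided by the peak transient current.

Those timings come from the human channel in HEK293 cells at room temperature, so let your own controls place the cursors. Also repolarize for a full second. A resurgent hump should die away, and whatever persists should be reported separately.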